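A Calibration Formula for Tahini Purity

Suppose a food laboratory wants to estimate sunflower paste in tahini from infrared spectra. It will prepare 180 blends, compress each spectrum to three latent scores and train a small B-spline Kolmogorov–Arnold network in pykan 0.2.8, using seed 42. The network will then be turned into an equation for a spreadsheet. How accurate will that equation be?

A single run would pass off one draw as the accuracy that seed 42 always delivers. On tahini spectra the network's R² repeats to six decimals, yet its equations can be nearly equal in score at one seed and range from excellent to useless at another. Converting once can therefore enshrine a bad formula, and rerunning may never recover a good one.

Use ten seeds, with about six identical runs at three, among them the seed intended for publication. In every run, feed the full calibration set through the network, convert, and refit the constants for 200 steps without the sparsity penalty. The full pass and refit together add a few hundredths to typical R², but some failures remain. Write each equation to disk immediately.

For the validation blends, compare equation predictions e with network predictions n:

Fidelity = 1 − Σ(e − n)²/Σ(n − mean(n))².

A cutoff of 0.5 removes catastrophes. Score accuracy against the known sunflower fractions too, since even a faithful equation can lose about 0.1 in R². Tabulate failures, variation within seeds and variation between seeds separately. Settle on an equation that does well on both validation measures before unsealing the test blends.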